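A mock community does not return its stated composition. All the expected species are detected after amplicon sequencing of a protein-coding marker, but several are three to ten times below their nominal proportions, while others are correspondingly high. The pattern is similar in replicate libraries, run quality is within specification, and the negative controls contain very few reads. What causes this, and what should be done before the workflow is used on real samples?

The likeliest cause is primer bias. Protein-coding genes vary at third codon positions, so even degenerate primers match some species better than others. Good replicates and clean controls point to a systematic effect, and the high species may simply reflect the others being low.

Check these causes in order:

1. Primer mismatches reduce amplification. Align the primers to each strain's gene and see whether the low species have more mismatches, especially near the 3′ end. If so, try annealing 3 to 5 °C lower or add primer variants that cover them.

2. Lysis may be incomplete if the mock is whole cells. Suspect this when the low species are Gram-positive, and add or lengthen bead beating.

3. GC-rich or longer templates can amplify poorly. Use a polymerase suited to high GC, lengthen denaturation, and keep to about 25 to 30 cycles.

4. The analysis may be discarding or misassigning reads. Map the raw reads to the expected sequences and compare with the final table. A discrepancy points to filtering, merging or the database. If the marker is gyrB, include its paralogue parE in that check. Broad degenerate primers can yield mostly parE from Firmicutes such as Carnobacterium and Leuconostoc, so discarding it undercounts them severalfold. If your low species have many parE reads, sum both genes per species and recalculate the proportions.

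5. The expected values may be in the wrong units. For a single-copy marker, use genome copy proportions rather than DNA mass or 16S proportions.

Do the computer checks first, then run a DNA mock beside the whole-cell version, in triplicate at two or three annealing temperatures. Skew in both implicates PCR, while extra skew in the cells implicates extraction. Species-specific qPCR or shotgun sequencing can confirm what the mock really contains.

Before running real samples, set an acceptance limit, such as within twofold of expected, and test species relevant to your study. Then fix the protocol and include the mock in every run.

If the bias persists, change primers or marker, or quantify key species by qPCR. You can still compare identically processed samples, but the percentages are not true proportions, and correction factors only apply to species you have tested.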